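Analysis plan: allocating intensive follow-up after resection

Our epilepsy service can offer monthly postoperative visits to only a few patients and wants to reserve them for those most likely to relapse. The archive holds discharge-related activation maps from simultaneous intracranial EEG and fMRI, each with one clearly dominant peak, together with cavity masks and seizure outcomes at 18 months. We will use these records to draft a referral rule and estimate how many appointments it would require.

The imaging rule will flag likely relapse only where surgery missed every significant cluster. Flagging all spared peaks would overbook the clinic, because recovery is often good after a secondary cluster is removed. Such maps, and those whose main cluster was trimmed without its peak, will be labelled indeterminate, leaving referral to clinical judgement. They will not count as reassuring. This distinction has limited support and findings differ between centres, so before adopting it we will compare relapse rates among flagged patients in our archive with and without the indeterminate maps.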